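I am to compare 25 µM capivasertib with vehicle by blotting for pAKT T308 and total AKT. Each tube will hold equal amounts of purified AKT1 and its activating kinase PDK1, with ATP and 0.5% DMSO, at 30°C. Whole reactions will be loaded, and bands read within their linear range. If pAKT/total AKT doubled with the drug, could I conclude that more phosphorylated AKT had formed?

The solvent is the obvious worry, but every tube gets the same DMSO.

I am, though, dividing by the very protein that the drug acts on. A treatment that depletes a denominator raises the ratio even when the numerator stands still. Cells kept in capivasertib for a day can lose total AKT, and losing half would produce my doubling unaided. That is why such cultures are judged by reduced downstream phosphorylation against an independent loading control, with AKT loss allowed.

But that loss needs cells, which make and break down protein. My tubes contain purified components, with no machinery for either. The AKT that I pipette in is the AKT that reaches the gel, in both conditions.

So I will use pAKT/total AKT as usual. A reproducible doubling would mean that about twice as much AKT became phosphorylated at T308 under these reaction conditions.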